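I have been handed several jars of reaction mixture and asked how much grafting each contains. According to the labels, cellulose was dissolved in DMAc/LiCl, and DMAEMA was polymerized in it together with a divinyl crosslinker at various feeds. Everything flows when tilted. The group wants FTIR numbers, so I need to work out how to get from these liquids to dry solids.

My instinct is to pour them into water, but what else would come down? Monomer and crosslinker can form PDMAEMA microgel without setting the jar. Cellulose would regenerate around those particles, no extraction would dissolve them, and I could read ten times too much grafting, or worse. They are about 30 µm across, so the essential thing is to take them out while the cellulose is still in solution.

1. I will check for cloudiness, examine a drop under dark field and set aside some untreated mixture.
2. I will dilute the working portion fivefold with DMAc containing about 6.6 wt% LiCl, excluding water.
3. Ten minutes at about 1,450 × g should give a pellet, which I will save.
4. The supernatant goes through a 10–16 µm sintered funnel. Lingering particles call for more dilution and a longer spin.
5. Then I can precipitate, using about 500 mL of deionized water for 50 mL of filtrate.
6. Precipitate, pellet and untreated portion each get about five days of soaking, with fresh water every two days, followed by vacuum drying to constant mass.
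7. I will record all three spectra and calculate R = I(1724 cm⁻¹)/I(897 cm⁻¹), reporting the soluble fraction's R and, separately, the microgel mass.

The pellet ought to absorb at 1724, 2769 and 2824 cm⁻¹. If it also shows 897 cm⁻¹, I have lost cellulose into it and my filtrate may be unrepresentative. Low feeds may yield no pellet, and any jar that sets solid is beyond this procedure.

I cannot borrow a correction factor, so the untreated portions must tell me each jar's bias. Even the cleaned R is only relative and does not prove bonding. A sensible, though unvalidated, blank is cellulose solution mixed with separately polymerized monomer and crosslinker, processed identically. Mass percentages would require calibration with known blends.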